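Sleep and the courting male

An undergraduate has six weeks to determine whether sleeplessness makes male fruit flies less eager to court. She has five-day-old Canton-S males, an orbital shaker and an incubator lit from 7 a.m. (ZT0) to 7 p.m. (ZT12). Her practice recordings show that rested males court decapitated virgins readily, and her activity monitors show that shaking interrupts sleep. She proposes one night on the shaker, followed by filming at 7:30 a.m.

The behavior she films will be shaped by the length of the deprivation and its position in the day. A male kept awake from 7 p.m. to 7 a.m. generally courts about as well as a rested one. The same duration from 11 p.m. to 11 a.m. reduces courtship, while sixteen hours ending at either time reduces it profoundly. Her proposal thus uses the schedule least likely to reveal an effect.

Her first step is to lengthen the run to 7 p.m.-11 a.m., with 15 seconds of shaking in each minute. At 11:30 she should film about 24 treated males and 24 undisturbed males for ten minutes each. If time permits, she can try both durations at both end times, each with its own controls. A later window also means a later test, so this will not distinguish those two influences.

Next she must ask whether the males are sleepy or merely battered. Shaking time equals the window multiplied by the fraction spent shaking, here 16 hours × 1/4 = 4 hours. A group shaken from 3 a.m. to 11 a.m. for 30 seconds per minute receives the same four hours, just as recently. If it courts much more, prolonged sleep loss is implicated. Flies shaken a day earlier would be a weaker control because mechanical effects can fade overnight.

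She should then verify sleep need in a separate set of males, comparing their sleep after treatment with the same clock hours beforehand. The long schedule should produce rebound, whereas the short one may remove several hours of sleep without any. She should track walking as well, expecting deprived males to be slower but mobile.

Finally, her conclusion must name the schedule. The pattern is documented only under narrow conditions, which makes a pilot worthwhile, and it should not be extended to female receptivity.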